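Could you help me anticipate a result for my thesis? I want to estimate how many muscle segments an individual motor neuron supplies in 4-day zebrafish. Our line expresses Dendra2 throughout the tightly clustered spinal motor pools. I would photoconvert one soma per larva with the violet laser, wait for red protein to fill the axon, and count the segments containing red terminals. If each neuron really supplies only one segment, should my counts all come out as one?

They could come out higher. Violet light at 405 nm can convert somata above and below the target, and their axons would inflate your count wherever they supply another segment. Establish that only one cell is red before counting terminals.

Try primed conversion, which can mark a single larval spinal neuron on an unmodified FV1200. Use a 60x NA 1.30 silicone lens and put the motor pool near the coverslip. Deliver 473 nm at 2–4 µW together with 635 nm at 1–2 mW, measured at the sample. Scan a 4–5 µm circle on the soma at 2 µs per pixel for several seconds to a minute.

In shallow gel, this gives a zone about a third as thick as violet light does, but it widens with depth. So convert several cells each way in a spare fish, at motor pool depth, to equal, unsaturated red brightness, and compare side views.

Keep violet if both methods spare the neighbors, and try shallower neurons if neither does. If only the two-color method spares them, collect your segment counts with it.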